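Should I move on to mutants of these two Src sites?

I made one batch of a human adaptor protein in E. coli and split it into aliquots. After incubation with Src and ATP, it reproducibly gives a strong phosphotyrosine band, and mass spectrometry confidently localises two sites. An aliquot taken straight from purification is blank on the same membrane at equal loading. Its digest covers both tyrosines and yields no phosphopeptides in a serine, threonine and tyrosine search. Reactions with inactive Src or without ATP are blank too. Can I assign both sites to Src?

Yes, you can assign them as in vitro sites and make the mutants.

The time to hesitate is when a bacterially expressed substrate already gives a phospho-signal, or when nobody has looked. E. coli has protein kinases, and sites that they fill during expression can be mistaken for products of the assay. Your starting aliquot answers that concern. It comes from the same batch, it is blank on the blot, and its digest shows both tyrosines without phosphate. That coverage matters, since an undetected peptide would have told you nothing about its site.

Ordinary controls are enough here, and yours show that the signal depends on ATP and active Src. Adding a phosphatase step would only give you another enzyme to remove.

Change each tyrosine to phenylalanine, singly and together. Assay the mutants beside the wild type with equal substrate amounts and the usual no-kinase lanes, and compare unsaturated signals per amount of protein. If these are the main sites, the double mutant should lose most of the signal. Whether cells use them is a separate experiment.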